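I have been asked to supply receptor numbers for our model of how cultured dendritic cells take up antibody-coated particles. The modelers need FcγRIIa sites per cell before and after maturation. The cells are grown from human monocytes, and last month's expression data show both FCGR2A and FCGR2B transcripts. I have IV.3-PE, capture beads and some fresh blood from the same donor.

My first thought was simply to saturate with IV.3, but at that concentration it also binds FcγRIIb. I would be measuring roughly IIa + f × IIb, where f is the fraction of IIb bound, so a change in IIb during maturation could pass for a change in IIa. Diluting the antibody would only undercount IIa.

I therefore need to cover FcγRIIb in every measurement tube. With washed cells on ice in azide buffer, I will add a validated Fc block, which limits Fc-mediated binding but cannot stop this cross-reaction. Next comes unlabeled 2B6 N297Q, an aglycosylated anti-FcγRIIb antibody, at 10 µg/mL for about 15 minutes. Without washing, I will add saturating IV.3 for about 20 minutes, then wash cold. Beads stained at the same concentration give my log-log calibration, and I will subtract the converted fluorescence-minus-one background to get antibody-binding sites.

Not every lab finds the same cross-reaction, so I will test the donor's blood. Adding 2B6 should nearly erase B-cell staining and spare monocytes. Unblocked dendritic cells will show how much error I avoided.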